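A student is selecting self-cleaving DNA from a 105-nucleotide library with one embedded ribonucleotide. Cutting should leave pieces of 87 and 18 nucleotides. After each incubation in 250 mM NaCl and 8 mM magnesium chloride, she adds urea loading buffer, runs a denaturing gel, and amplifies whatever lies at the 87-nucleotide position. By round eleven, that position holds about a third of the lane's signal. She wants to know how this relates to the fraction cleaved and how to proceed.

Consider how a molecule reaches the slice. A fraction c is cleaved. Of the remaining 1 − c, a fraction q travels there intact, because carried-over cations let some guanine-rich strands fold compactly even in 7 M urea. With the label on the long fragment, the observed fraction is

F = c + (1 − c)q.

Thus F = 1/3 fits anything from one-third cleavage to none. Amplification rewards both terms, so strands that merely fold can take over. Both terms can also depend on metal ions. To make F measure c, she must drive q toward zero in every round.

1. Remove free magnesium by adding EDTA in twofold excess, here 16 mM for 8 mM magnesium. This also protects the RNA linkage during heating.
2. Sodium supports folding by itself and escapes EDTA, so ethanol-precipitate the DNA and wash it with 70% ethanol.
3. Take up the pellet in 7 M urea with EDTA. Add no salt, since potassium, ammonium and lithium support folding too.
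4. Prepare the gel, heat the sample at 90 °C for five minutes, and load immediately. Timing is crucial: with salt present, much of a susceptible sequence can refold within minutes of cooling. A warm gel may not melt it.

Next she should establish which term produced her existing band. When eluted, heated without salt and promptly rerun beside markers, cleaved strands remain at 87 nucleotides and folded ones return to 105. A version without the ribonucleotide has no RNA cleavage, so a fast band under her original workup needs another explanation. Finally, different labels flanking the site separate into the 87- and 18-nucleotide pieces after cleavage, but travel together after folding.

How commonly folding takes over is not established, and real catalysts can have guanine runs, so these tests should decide. If folding dominates, she should restart from an early pool using the four steps.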